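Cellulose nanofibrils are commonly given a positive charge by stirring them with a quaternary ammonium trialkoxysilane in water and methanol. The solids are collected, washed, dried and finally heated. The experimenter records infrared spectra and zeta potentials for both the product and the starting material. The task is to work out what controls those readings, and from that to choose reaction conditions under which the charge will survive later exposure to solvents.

Both readings reflect retained silane, and heating can fix only what survives washing. Hydrolysis produces silanols, which presumably remain removable until they condense. The customary pH 4 slows condensation, so even a large excess can leave essentially nothing behind. It follows that condensation must be encouraged in the bath: react near pH 8 for 24 hours at room temperature, then wash, dry and cure. Silanols also condense with one another, so some aggregates will form. This mechanism is probable rather than proven, so test your own product for positive charge after ethanol washing.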